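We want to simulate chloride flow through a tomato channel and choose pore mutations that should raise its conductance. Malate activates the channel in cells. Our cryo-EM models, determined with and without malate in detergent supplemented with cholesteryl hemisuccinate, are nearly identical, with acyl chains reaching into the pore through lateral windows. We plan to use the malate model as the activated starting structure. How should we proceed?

A simulation inherits its starting model, and that model reflects whatever bound the particles. Cholesteryl hemisuccinate (CHS) accumulates in micelles, can fill malate sites with its succinate, and appears to favor lipid plugs. Both models could thus represent a blocked state, and mutations chosen from them could target the wrong constriction.

So first repurify entirely without CHS, image with and without malate, and sort particles by pore and lipid density without symmetry. This checks a mechanism so far suggested by just one channel. Simulate any unplugged, malate-bound class under voltage before choosing mutations, since width alone does not establish conduction.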